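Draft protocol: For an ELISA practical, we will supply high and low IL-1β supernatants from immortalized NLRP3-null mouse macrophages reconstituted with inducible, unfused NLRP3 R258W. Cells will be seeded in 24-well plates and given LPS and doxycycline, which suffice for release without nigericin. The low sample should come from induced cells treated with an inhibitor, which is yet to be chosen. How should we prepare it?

Comments: A protein that fires unprompted raises the question of whether a drug can still hold it in its inactive shape. NLRP3 fusions activated by a clustering scaffold can escape MCC950, probably because enforced packing loosens the closed NACHT domain. That would leave a supposedly low sample high.

Trigger independence alone does not predict that escape, though. Your protein has no scaffold attached and owes its activity to R258W, a mutant that remains sensitive to MCC950 in these cells. The usual inhibitor is the right one.

1. Add 10 µM MCC950 to the low wells and matching vehicle to the high wells.
2. After 30 minutes, add LPS and doxycycline to both.
3. Harvest about 11 hours later, measure IL-1β, and aliquot for the class.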